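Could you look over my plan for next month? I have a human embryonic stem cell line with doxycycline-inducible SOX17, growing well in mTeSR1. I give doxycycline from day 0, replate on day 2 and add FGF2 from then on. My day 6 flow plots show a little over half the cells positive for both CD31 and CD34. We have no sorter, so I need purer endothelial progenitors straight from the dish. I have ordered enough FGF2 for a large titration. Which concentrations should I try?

Before titrating, change the medium your cells grow in ahead of induction. Cultures expanded in mTeSR1 can stall at about your purity, whereas several passages in albumin-free E8 can bring them to around nine cells in ten. Extra FGF2 is unlikely to make up that difference, because its benefit levels off near 25 ng/mL.

Split your stock now. Leave half in mTeSR1 and carry half in E8 for three passages, which is a sensible starting point although no minimum is known.

Then induce both in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline for at least four to five days. Keep your day 2 replating, at lower density, and give 25–50 ng/mL FGF2 from then until harvest. Include wells lacking doxycycline and wells lacking FGF2.

Stain both cultures for CD31, CD34 and VE-cadherin on matching days between days 5 and 8. The evidence for E8 is limited to one line in one laboratory, so this comparison matters. If E8 gives higher purity, bank the adapted cells.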